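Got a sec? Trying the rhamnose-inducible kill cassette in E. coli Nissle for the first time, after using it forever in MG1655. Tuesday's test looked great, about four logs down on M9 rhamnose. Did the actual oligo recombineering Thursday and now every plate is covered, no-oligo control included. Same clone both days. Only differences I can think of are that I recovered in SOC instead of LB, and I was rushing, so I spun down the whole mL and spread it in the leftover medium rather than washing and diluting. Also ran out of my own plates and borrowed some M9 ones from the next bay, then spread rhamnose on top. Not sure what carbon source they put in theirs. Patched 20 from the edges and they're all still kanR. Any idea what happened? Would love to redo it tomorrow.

My bet is glucose, which represses the rhamnose promoter. The borrowed plates may well contain it, and SOC has 20 mM. Plating the whole pellet would make things worse, since even four logs of killing leaves 10,000 survivors from 100 million cells. Tuesday's result suggests the cassette is fine.

For tomorrow:

1. Ask what's in the borrowed plates, and pour your own M9 today with 0.2% rhamnose as the only carbon source. Start an overnight from Tuesday's stock, rather than Thursday's survivors.
2. Recover in LB for three to four hours, so edited chromosomes can segregate.
3. Wash twice in M9 salts, resuspend in 1 mL, and plate 100 µL of neat, 1:10, 1:100 and 1:1,000 suspensions.
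4. Treat the no-oligo control identically, and count both on LB too.
5. Allow about two days, then patch for kanamycin sensitivity, restreak and confirm by PCR.

To identify the culprit, spot dilutions of washed cells and cells in SOC on both plate types, with rhamnose added as before. If washed cells grow only on the borrowed plates, blame the plates. Extra growth from SOC points to carryover.

If killing returns but the oligo gives no enrichment, check Red induction and that the oligo targets the lagging strand. I wouldn't patch any more from Thursday's plates.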